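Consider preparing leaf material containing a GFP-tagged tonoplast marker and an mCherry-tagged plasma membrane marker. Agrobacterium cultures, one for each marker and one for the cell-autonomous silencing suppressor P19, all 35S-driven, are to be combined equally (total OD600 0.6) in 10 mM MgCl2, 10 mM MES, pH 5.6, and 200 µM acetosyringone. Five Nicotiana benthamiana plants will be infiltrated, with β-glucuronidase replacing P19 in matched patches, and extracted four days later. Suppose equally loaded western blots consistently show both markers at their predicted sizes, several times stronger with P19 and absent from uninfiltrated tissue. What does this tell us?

Both markers are expressed as full-length fusions, and P19 raises their accumulation several-fold, as expected from its suppression of RNA silencing. The predicted sizes and absence from uninfiltrated tissue support the bands' identities. The β-glucuronidase patches match the bacterial load and the presence of a third 35S construct, so the gain can be attributed to P19, which binds the small interfering RNAs that would otherwise direct destruction of the marker transcripts.

Since P19 must be in the same cell as a marker, separate strains would be a problem if they usually transformed different cells. However, an OD600 of 0.2 per strain is roughly 10⁸ bacteria per mL or more, enough that most transformed N. benthamiana cells receive all three constructs. Poor overlap would also shrink the P19 effect, so the strong increase itself indicates ample co-delivery.

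The three-strain mixture with P19, harvested at four days, is therefore a good way to prepare leaf material containing both markers.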